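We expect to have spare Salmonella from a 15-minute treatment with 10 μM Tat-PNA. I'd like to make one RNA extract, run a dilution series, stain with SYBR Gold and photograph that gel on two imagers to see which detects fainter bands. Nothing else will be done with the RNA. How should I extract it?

Using treated cells raises the possibility that a normally dependable method will give a distorted product, since treatments can affect the preparation itself. Yours is a known example. Hot formamide extraction after Tat-PNA moves the 23S and 16S bands from their usual positions, even with column cleanup, while lysozyme lysis does not. The reason is unknown.

To mislead you, though, that shift would have to enter a judgement about RNA size or a comparison between extracts. Your two imagers will be looking at the very same bands. Wherever those bands settle, the more sensitive instrument will see further down the dilution series.

Choose on convenience. A quick hot formamide lysis followed by column cleanup will do. Make your dilutions from that one tube and compare the faintest band visible on each imager.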